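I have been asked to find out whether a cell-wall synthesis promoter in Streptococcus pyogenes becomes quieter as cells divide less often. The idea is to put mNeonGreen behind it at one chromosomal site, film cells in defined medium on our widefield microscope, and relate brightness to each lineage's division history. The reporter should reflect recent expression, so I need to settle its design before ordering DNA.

My reflex would be an ssrA tag ending in ASV, the usual balance of signal and turnover. But there is an S. pyogenes strain in which that makes single-copy mNeonGreen practically invisible at about 300 ms, even from a strong promoter. The native LAA ending shows nothing at all. I can't relate brightness to division in cells I can't see.

I'll use the species' own tag ending in LDD. In that strain it leaves growing cells only a little dimmer than untagged ones, yet cultures lose roughly half their signal within three hours of translation stopping. That also rules it out as my stable reference. The reference must be untagged, which loses only about a sixth.

Those figures describe cultures, and I don't know that single cells will follow them, so I'll do this first:

1. Build LDD, untagged and promoterless strains at the same site in a spectinomycin-sensitive background, using my cell-wall promoter for the first two.
2. Grow them in my imaging medium to OD620 0.2 and measure cell brightness.
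3. Split each culture, adding 100 µg/mL spectinomycin to one part and water to the other.
4. Three hours later, image fresh samples with the same settings, using promoterless cells to define background.
5. Look for blocked LDD cells at about half their initial brightness and still above background, with little change in blocked untagged cells.

If that works, I'll confirm it under one condition where this promoter really shuts down. If dimness is the only trouble, I'll lengthen the exposure and repeat. Any other failure sends me to mRNA measurements.

Division itself dims cells, which matters especially when division is what I'm correlating against, so the untagged strain goes into every filming session. I also shouldn't expect to resolve pulses within one cell cycle. I'll order the three constructs and frame the project around changes lasting hours.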